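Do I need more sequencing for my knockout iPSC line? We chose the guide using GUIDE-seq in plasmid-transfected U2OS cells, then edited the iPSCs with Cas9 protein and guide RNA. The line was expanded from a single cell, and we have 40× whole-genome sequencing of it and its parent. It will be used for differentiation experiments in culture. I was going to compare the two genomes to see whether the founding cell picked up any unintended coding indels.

Your comparison is the right analysis, and those data should be enough.

Extra sequencing is needed when someone checks only cell-line hits and then declares a guide specific in a population of primary cells. Rare edits can sit at sites the screen never nominated, so that claim requires deep sequencing of predicted sites too. You have sequenced the whole genome of a clone. The U2OS list does not restrict where you look, and a heterozygous edit in the founder should appear in about half the reads at a diploid locus.

Call variants in clone and parent together, retain well-supported indels unique to the clone, and annotate those in coding sequence or splice sites. Inspect the alignments and confirm relevant calls by PCR and Sanger sequencing. Run the usual copy-number and structural-variant checks, and note any poorly covered exons.

Some new variants will have arisen in culture, so don't attribute them all to Cas9. Report the result as the genotype of this clone.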